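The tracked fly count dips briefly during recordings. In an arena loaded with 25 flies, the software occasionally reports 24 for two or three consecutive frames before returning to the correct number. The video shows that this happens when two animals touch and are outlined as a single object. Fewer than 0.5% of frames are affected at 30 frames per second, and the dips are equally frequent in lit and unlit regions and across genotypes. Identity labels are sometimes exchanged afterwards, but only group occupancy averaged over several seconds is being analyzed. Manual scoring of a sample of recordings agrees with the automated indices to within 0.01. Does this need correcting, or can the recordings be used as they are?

The recordings can be used as they are. Brief merges are normal when flies touch, and losing one fly in 25 from fewer than 0.5% of frames removes under 0.02% of the observations. The losses favor no region or genotype, identity swaps have no effect on group occupancy, and the manual scoring already confirms the result.

Calculate the index using the number of flies detected in each frame, and note the merge rate and the agreement to within 0.01 in the methods. Correction would only become worthwhile if you later analyzed individual histories or social contacts, so keep the raw videos and carry on.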